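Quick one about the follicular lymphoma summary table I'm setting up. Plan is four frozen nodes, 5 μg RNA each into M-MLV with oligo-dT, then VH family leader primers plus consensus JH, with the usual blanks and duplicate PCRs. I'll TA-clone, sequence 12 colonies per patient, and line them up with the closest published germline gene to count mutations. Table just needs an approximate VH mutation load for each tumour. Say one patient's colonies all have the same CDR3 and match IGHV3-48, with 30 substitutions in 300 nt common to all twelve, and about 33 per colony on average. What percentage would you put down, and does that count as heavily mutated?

I'd put down 10%, or 90% identity to IGHV3-48, and yes, that counts as heavily mutated. It is well beyond the conventional 2% cutoff for calling a VH gene mutated, and quite typical of follicular lymphoma, which comes from germinal centre B cells.

The shared CDR3 tells you the twelve colonies represent one clone, and the 30 substitutions in 300 nt common to all of them give you that tumour's consensus mutation load. The average of 33 per colony works out at 11%, with the extra three or so being changes found in only some colonies.

Those extras could include both ongoing hypermutation, which is expected in this disease, and errors from M-MLV and Taq, since cloning captures individual molecules along with their mistakes. As a rough estimate, the enzymes might contribute up to about one change per 300 nt read. That would matter if you were measuring intraclonal diversity, but random errors won't put the same 30 substitutions into all twelve colonies across duplicate PCRs. Even if every extra change were an artefact, you would only be choosing between 10% and 11%, and the description would be the same.

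For the table, I'd enter "IGHV3-48, about 10% mutated (30/300 nt)", with a footnote saying that you counted substitutions shared by all colonies, and use that rule for all four patients.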